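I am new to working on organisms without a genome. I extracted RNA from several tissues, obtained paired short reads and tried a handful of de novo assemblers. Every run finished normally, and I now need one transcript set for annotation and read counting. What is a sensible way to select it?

De novo transcriptomes arise when software pieces short reads together through repeats, isoforms and uneven coverage. Some programs keep many possible paths, producing complete genes alongside duplicates and false joins. Others keep fewer and often leave fragments.

The scores take sides in this trade-off. RSEM-EVAL leans toward completeness even with heavy duplication and misassembly, notwithstanding its size penalty. TransRate leans toward accurate, compact output even when fragmented. Using just one largely fixes your answer beforehand.

Run both with one read set and a common 200-base minimum. Some labs see agreement and others near reversal, so look at your own rankings. Next, eliminate candidates clearly short of complete BUSCOs or proteins covered nearly end to end by one contig. Among comparably complete survivors, choose the least redundant, judged by duplicated BUSCOs and TransRate's uncovered bases.

If all survivors are bloated, cluster them and verify that complete genes persist, even if RSEM-EVAL declines. Finally, check contigs with unrelated protein matches for chimeras, and report both scores with your reasoning.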